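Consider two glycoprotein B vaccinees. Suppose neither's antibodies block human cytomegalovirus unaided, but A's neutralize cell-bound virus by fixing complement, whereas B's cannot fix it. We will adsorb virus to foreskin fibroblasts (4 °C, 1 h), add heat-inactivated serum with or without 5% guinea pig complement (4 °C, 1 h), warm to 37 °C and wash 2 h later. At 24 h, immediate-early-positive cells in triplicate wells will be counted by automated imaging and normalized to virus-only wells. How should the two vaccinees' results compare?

Let's follow the virions. At 4 °C they attach but remain on the surface, where both sera can coat them. Heating has destroyed the donors' complement while sparing IgG, so guinea pig C1 can bind A's antibodies. On warming, each virion either enters or is inactivated. Could entry outrun complement? The cascade is slow in the cold, so some may escape, but it has an hour to begin assembling, accelerates within minutes of warming and remains present for two hours. We then wash, and the successful entrants become positive nuclei at 24 h, before progeny can spread.

We could also lose virions to complement alone, and normalizing to virus-only wells would leave that loss in our numbers. However, it would affect A and B alike, and would need to remove most infection to hide their difference, which is unlikely at 5%. A complement-only well would measure any such offset.

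We therefore expect both sera to give about 100% of virus-only infection without complement. With complement, A's should fall clearly, while B's should stay near 100%, perhaps dipping slightly. A's additional drop reflects complement-dependent neutralization of attached virus.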